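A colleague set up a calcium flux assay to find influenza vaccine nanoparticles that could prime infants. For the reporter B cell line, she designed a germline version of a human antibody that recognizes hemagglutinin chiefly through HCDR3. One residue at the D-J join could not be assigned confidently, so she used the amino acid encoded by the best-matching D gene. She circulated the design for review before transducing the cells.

The receptor should represent precursors common across recipients, whether the readout is binding or signaling. Her alignment only estimates one person's rearrangement. In other people, trimming, added nucleotides and the J segment may usually supply something different. Before transducing, she should query several unexposed human repertoires, such as cord blood, with the same reverted D-J junction, keeping its spacing and letting the doubtful position match anything. Counting each clonotype once per donor, she should adopt the commonest residue and check that donors agree. It may match neither the mature antibody nor the D gene, and weaker signaling is no reason to reject it.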